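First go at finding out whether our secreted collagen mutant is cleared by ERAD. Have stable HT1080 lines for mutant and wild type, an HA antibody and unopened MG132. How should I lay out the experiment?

Start with a cycloheximide chase of both lines, with and without MG132, and blot cells and medium for HA, because secretion also removes collagen from the lysate.

Seed 6-well plates to reach 80% confluence, adding 50 µg/mL fresh ascorbate the day before and throughout so the collagen can fold properly. Dissolve MG132 at 10 mM in DMSO and freeze aliquots. Pretreat for an hour with 10 µM or matched DMSO, then switch to low-serum medium containing the same treatment plus 100 µg/mL cycloheximide. Collect at 0, 1, 2, 4 and 6 hours.

Lyse in 1% Triton with protease inhibitors and solubilize the pellet in SDS, since misfolded collagen can aggregate. TCA-precipitate the medium and run everything on reducing gels, 6% for a full-length fibrillar chain. Blot for ubiquitin to confirm the drug worked, and check that your tag isn't on a propeptide that gets cleaved.

If bands are faint, load more rather than treating overnight. In some cells, long, high-dose MG132 can lower transgene mRNA, even from a CMV promoter, weakening the band in both lysate and medium. If MG132 weakens yours, check the transcript by RT-qPCR before ruling out ERAD.

ERAD is likely if the mutant disappears faster than wild type without reaching the medium or pellet, and MG132 slows that loss across three repeats. Confirm it with the p97 inhibitor CB-5083 or knockdown of HRD1 or SEL1L. Include a 100 nM bafilomycin A1 arm if you can, because misfolded procollagen often goes to lysosomes, and that is the next thing to test if MG132 does nothing.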